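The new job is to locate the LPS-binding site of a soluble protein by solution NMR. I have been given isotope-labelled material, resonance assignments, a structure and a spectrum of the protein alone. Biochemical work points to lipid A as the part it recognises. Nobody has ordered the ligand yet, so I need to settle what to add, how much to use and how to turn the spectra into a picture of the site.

The choice of ligand matters most. My instinct is to use rough LPS, which is compact and still contains lipid A. But occupancy depends on accessible ligand, and rough LPS dissolves so badly that I could see nothing from a real binder, even after adding detergent. I'll therefore begin with the smooth form. It still aggregates, but its water-loving O-antigen disperses it better.

First I need a preparation cleared of capsular polysaccharide, nucleic acid and protein. I'll put both partners in identical buffer without detergent, trying 50 mM phosphate and 150 mM NaCl at pH 8 and 25 °C. If the protein is oligomeric, I'll consider deuteration, TROSY and methyl labels.

Because chain lengths vary, I'll work in mass units. After a fresh baseline spectrum, my first point will be 0.1 mg/mL. At every point I'll express each intensity as a fraction of its baseline. Provided those fractions hold, I'll climb to about 0.8 mg/mL, and towards 2 mg/mL if movement is slight. Some proteins lose signals throughout a domain at only 0.2–0.5 mg/mL, probably because they tumble slowly once on micelles. That would tell me only which domain binds, and backing off might not yield shifts.

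For the analysis I'll use √(ΔδH² + (0.14ΔδN)²), flagging anything above twice the standard deviation and recording missing peaks separately. A cutoff near 0.02 ppm would not surprise me. I expect no plateau, and total LPS cannot give me a Kd.

Then I'll see whether the flagged groups are neighbours on the complete assembly. That check matters because the precedent is limited to one transport system and serotype. If carbon-13 LPS is available, I'll add unlabelled protein and look for a new upfield acyl methyl peak with undisturbed O-antigen peaks, supporting lipid A contact. My report will claim a binding region without specifying a pose.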